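Split arenas are used to learn whether toads keep off ground treated with pesticide. The animals can be slow to move and settle, so a product that they shun over a whole day may show no effect in a one-hour trial, however often their positions are scored.

Antibiotic disks are used to find resistant bacteria, which form colonies inside the cleared zone. Some survivors need about 40 hours to appear, and the routine overnight inspection misses them. Plates are therefore kept longer, beside a susceptible control that checks for drug decay.

Either test gives false negatives when its time limit is shorter than the response requires.

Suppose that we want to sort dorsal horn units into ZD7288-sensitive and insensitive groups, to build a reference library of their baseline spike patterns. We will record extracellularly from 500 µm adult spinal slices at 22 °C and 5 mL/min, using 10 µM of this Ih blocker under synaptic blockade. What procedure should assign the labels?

An "insensitive" label is another negative with a time limit. A unit still firing after the conventional 10–20 minutes may be the unmoved toad or the unseen colony, and would contaminate the insensitive group. As with the plates, waiting needs its own control, here for rundown.

In these slices, almost complete block of Ih can take 70–90 minutes, probably in part because penetration is slow. Treat that as a starting estimate.

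1. Where possible, voltage-clamp a few neurons at the intended depth, temperature and flow, and find when block of Ih plateaus near completion.
2. Record ten minutes of baseline, then 30 in 5 µM NBQX and 20 µM picrotoxin, taking the last five as control.
3. Add ZD7288 for the calibrated time, or otherwise 90 minutes. Run matching vehicle recordings.
4. Assign labels from the final five minutes only, calling a unit sensitive if it fires at 20% of control or less.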